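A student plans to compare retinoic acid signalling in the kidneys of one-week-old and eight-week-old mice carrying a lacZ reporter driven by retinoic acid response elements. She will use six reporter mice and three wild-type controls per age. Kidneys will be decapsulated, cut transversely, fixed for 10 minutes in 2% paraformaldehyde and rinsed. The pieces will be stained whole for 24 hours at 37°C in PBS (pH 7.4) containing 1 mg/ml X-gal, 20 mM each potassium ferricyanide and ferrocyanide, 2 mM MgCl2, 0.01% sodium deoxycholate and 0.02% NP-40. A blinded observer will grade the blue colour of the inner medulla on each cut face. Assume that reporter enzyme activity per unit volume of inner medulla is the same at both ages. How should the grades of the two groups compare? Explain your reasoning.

Equal enzyme activity per unit volume should produce a similar depth of blue, so the two ages should receive similar grades.

The adult kidney is much larger, however, and X-gal penetrates whole tissue slowly. If substrate had to travel through the cortex to reach the inner medulla, adults could look paler simply because the path is longer. In this design, the transverse cut exposes the inner medulla directly to the staining solution, and the observer grades that same surface. The cells being scored therefore have essentially the same access to substrate at both ages. Brief fixation, detergents and a 24-hour incubation also favour good staining of the outer cell layers. An unstained core deep within an adult piece would have little bearing on the colour of its cut face.

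The straightforward expectation holds. Reporter mice should show comparable inner medullary grades at one and eight weeks, apart from ordinary variation between animals. Wild-type inner medullas should show little or no blue, since pH 7.4 disfavours the endogenous lysosomal β-galactosidase.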